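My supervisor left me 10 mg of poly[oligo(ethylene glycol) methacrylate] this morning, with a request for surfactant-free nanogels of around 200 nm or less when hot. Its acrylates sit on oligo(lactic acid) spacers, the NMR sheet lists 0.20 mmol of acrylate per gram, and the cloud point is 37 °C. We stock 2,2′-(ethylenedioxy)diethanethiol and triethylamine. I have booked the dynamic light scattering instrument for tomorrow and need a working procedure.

My main decision is where the ingredients meet. I could dissolve them in cold water and heat, but I might hit the size target with aggregates that fall apart on cooling. Chains collapsing out of water probably exclude much of the dithiol and amine, and I cannot rely on a later dose diffusing in. I will therefore combine all three in tetrahydrofuran (THF) so that they precipitate together.

1. I will confirm the NMR integration. At one thiol per acrylate, I need 0.5 × 0.010 g × 0.20 mmol/g = 0.0010 mmol of dithiol, or 0.18 mg.
2. I will bring 60 mL of deionized water, three times my THF volume, to 70 °C. Saline is out, because it can enlarge the particles severalfold.
3. I will dissolve the polymer in 20 mL of THF, giving 0.5 mg/mL, then add 0.18 mL of a 1 mg/mL dithiol stock in THF and catalytic triethylamine.
4. I will drip this into the water straight away, stirring hard. THF boils at 66 °C, so the flask stays vented in the hood.
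5. I will maintain 70 °C for two hours, expecting the THF to take about an hour to evaporate.
6. I will record diameter and scattering intensity hot, at 20 °C, and hot again.

Reversible swelling will count as success. If the signal sinks almost to background in the cold, I will recheck the acrylate content and adjust the dithiol and amine loadings, judging each attempt by whether it survives cooling. These amounts come from experience with just one lightly acrylated copolymer, and the explanation about reagent location has not been tested, so some tuning would not surprise me. I will also request cryogenic electron microscopy, since an apparent single particle may be a cluster of smaller ones.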